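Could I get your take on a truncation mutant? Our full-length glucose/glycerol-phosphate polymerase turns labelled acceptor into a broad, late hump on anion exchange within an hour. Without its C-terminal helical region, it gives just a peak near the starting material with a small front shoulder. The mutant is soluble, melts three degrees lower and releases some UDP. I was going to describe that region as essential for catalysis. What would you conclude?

I would conclude that the region is needed for efficient formation of long polymer under these conditions. Calling it essential for catalysis goes too far, because anion exchange can miss short products, and the shoulder and UDP release suggest that some activity survives.

- The mutant may make short chains that coelute with the acceptor, because it is slower or holds the growing chain poorly. A neutral sugar shortens retention while glycerol phosphate lengthens it, so several repeats can leave the peak almost unmoved. This happens with galactose and is plausible for glucose, but needs checking.
- It may add one glucose and stall. That also fits the front shoulder and would point to impaired glycerol-phosphate transfer.
- It may mainly hydrolyse UDP-glucose, which releases UDP without extension.

Run the products on a 25% polyacrylamide gel beside untreated acceptor and single-donor reactions, and image the label. A ladder or smear distinct from those controls means the mutant still polymerises. Mass spectrometry of the peak and shoulder can also discriminate. Look for additions of 162 Da for glucose and 154 Da for glycerol phosphate. Also measure both UDP and CMP with and without acceptor, using each donor alone and both together, alongside full-length and enzyme-free controls.

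Then try tenfold more mutant overnight with a hundredfold excess of donors. Late polymer would show that both activities remain. The three-degree drop makes gross misfolding unlikely if you assay well below the melting temperature, although size exclusion is worth running to check for lost oligomerisation.

For now, you could write, "Deletion of the C-terminal helical region prevented detectable long-polymer formation in a one-hour assay, while some UDP release persisted."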